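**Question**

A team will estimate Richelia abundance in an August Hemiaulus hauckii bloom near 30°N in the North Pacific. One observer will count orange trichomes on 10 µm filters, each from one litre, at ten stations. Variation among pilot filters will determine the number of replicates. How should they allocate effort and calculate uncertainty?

**Model answer**

Disagreement between observers is a common concern, but one person does all the counting.

The weakness is that every replicate relies on the same identifying signal. Forms of the target without that signal are missed every time, so repetition cannot expose the loss. Counting more brain sections stained for S100B, similarly, never recovers the astrocytes that lack this marker.

Here the signal is orange fluorescence. Pilot filters could agree closely on almost nothing, suggesting both that Richelia is scarce and that few replicates are needed.

In these blooms the symbiont can fluoresce only red and be invisible on filters while inhabiting over 99% of hosts. Effort should therefore go into two measurements. Replicate filters give hosts per litre. Gentle tows at each station supply live cells, to be counted on glass, slightly crushed, dispersed and scored for trichomes with terminal heterocysts under red-passing optics. Abundance is hosts per litre × prevalence × mean heterocysts per positive host. Uncertainty should combine variation in host counts with variation among chains and tows, and extra replicates should go to whichever contributes most.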